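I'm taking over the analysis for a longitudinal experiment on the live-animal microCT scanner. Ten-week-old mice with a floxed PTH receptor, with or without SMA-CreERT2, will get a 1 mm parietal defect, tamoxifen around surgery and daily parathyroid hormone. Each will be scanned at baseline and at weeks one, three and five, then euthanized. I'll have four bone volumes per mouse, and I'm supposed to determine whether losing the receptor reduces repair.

Most people would start by fitting bone volume against time and comparing slopes. But each point on those curves still combines all the bone-forming sites, and pooled microCT can miss the effect of this very deletion. Under the hormone, it reduces outer-surface and leading-edge bone. Dural bone, roughly 60% of what has formed by week five, changes little because the driver mostly misses the cells making it. Overlapping curves wouldn't justify saying that the receptor doesn't matter.

So I need the skulls saved after the last scan, with inner and outer surfaces preserved. I'll have them decalcified and cut sagittally at 10 μm through the defect center for hematoxylin and eosin staining. With cement lines, stain differences and collagen direction as my guides, I can outline new bone on top of the original cortex, ahead of the cut edge and on the dural side, keeping the three areas apart.

The curves can describe the overall time course. My primary test will compare genotypes for week-five outer area and edge area, each on its own.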